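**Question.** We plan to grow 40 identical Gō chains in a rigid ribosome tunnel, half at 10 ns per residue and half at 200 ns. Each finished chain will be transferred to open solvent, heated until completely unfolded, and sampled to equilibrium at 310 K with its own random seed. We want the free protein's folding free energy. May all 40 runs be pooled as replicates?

**Model answer.** The groups differ in how quickly a confined space is filled, and supply that outruns clearance can pack material together. In a ribosome tunnel, fast growth can inflate native contacts, apparently because residues arrive before the chain diffuses outward. The 10 ns group may well be affected.

To bias this answer, however, those contacts would have to survive into the measurement. Complete unfolding erases them, and equilibrium populations depend on the energy function and temperature, whatever the chain's history. Both groups therefore sample the same ensemble. Pool all 40, calculate the free energy from the folded and unfolded populations, and estimate uncertainty across runs as usual.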